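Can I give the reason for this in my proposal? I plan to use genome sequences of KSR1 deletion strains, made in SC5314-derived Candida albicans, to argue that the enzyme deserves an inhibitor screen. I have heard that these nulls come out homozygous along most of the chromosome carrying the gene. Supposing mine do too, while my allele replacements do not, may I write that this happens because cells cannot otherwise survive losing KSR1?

No, you can offer that only as a possibility. Large loss of heterozygosity (LOH) does occur in KSR1 nulls, and perhaps only cells with it survive. But construction might itself produce it, through break repair or the recombination that makes the deletion homozygous. Your replacements cannot settle this, since editing method, parent and clone screening could also account for the contrast.

Establish what you can report by sequencing each null with its immediate parent. At the parent's heterozygous sites, divide alternate reads by total reads, and look for runs moving from about 0.5 to 0 or 1. Use read depth to tell whether two chromosome copies remain.

Also genotype unscreened controls edited the same way. Should they show LOH, try another method or more clones. LOH restricted to nulls still leaves essentiality open, and the first thing to try is a conditional shut-off in a verified heterozygous strain.

For the result you anticipate, write: "The nulls are viable in a background with extensive LOH, which may reflect selection or strain construction." Make essentiality a question your proposal will test before the inhibitor screen.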